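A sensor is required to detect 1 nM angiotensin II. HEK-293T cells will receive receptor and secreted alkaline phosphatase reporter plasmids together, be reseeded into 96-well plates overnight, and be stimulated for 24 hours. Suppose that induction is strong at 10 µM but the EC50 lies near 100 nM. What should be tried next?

Begin with what the curve represents: a sum over freshly transfected cells, some carrying few gene copies and others very many. Uneven dosage probably distorts how much receptor each cell makes and how well it can be induced, so the population can look insensitive although the design is good. In this system the apparent loss can exceed two orders of magnitude. A sensor adequate for 1 nM might therefore be discarded, and strong induction at saturation cannot decide the matter.

The next experiment is stable integration of the receptor, since adjusting plasmid doses leaves the unevenness in place. Using Sleeping Beauty vectors with different markers, treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. Select for about ten days and measure the pool's EC50 without waiting for clones. Consider amplification only if stable cells still cannot resolve 1 nM.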